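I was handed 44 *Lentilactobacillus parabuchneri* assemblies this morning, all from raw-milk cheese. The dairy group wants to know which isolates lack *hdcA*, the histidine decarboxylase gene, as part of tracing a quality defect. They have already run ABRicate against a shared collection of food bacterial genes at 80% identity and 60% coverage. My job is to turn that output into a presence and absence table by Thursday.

Before I type "absent" anywhere, I need to know whether this search can see the gene in this species. If the collection's *hdcA* came from another organism, our version could fall below the cutoff however well it assembled.

I am thinking of *ail*. With VFDB and these thresholds, ABRicate can lose it from every *Yersinia enterocolitica* carrier, yet still report other virulence genes and the *Y. pseudotuberculosis* copy. Reference divergence is only the probable explanation, and I have no evidence yet that *hdcA* behaves that way.

My most useful move is therefore to fetch a genome of *L. parabuchneri* itself that is known to carry *hdcA* and run their exact command. A neighbouring species will not do. If the control comes back blank, their blanks tell me nothing.

I will also look up the entry's source, annotate all 44 assemblies with Bakta, and align candidates to the control's gene. Any revised cutoff must separate known carriers from non-carriers. Thursday's table will include the database version, thresholds and control outcome, with unvalidated negatives marked "undetermined".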